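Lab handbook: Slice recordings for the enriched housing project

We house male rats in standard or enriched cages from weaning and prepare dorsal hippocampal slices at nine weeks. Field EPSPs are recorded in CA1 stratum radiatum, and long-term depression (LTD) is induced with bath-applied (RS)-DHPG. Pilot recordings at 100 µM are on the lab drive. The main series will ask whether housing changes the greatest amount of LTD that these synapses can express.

Build a concentration-response curve for each group. The customary 100 µM nearly saturates receptor assays but gives only about half-maximal LTD, whose EC50 is roughly 120 µM dorsally and 70 µM ventrally. Our pilots therefore cannot separate sensitivity from capacity.

1. Apply vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM for ten minutes, each to separate slices. If only one concentration is affordable, use 1 mM, because merely doubling the usual amount falls short of the plateau.

2. Dissolve the drug freshly in saline and check the pH. Allow 3.7 mg per 20 mL for 1 mM. A 10 mM stock in water would dilute the saline by 10%.

3. Cut every brain identically and keep the first four or so complete dorsal slices, since both position and cutting method affect LTD.

4. Record input/output curves at one to ten times threshold, before treatment and 40 minutes after washout. Fit a line to field EPSP slope against fibre volley amplitude to control for fibre recruitment. Calculate LTD (%) = 100 × (1 − gradient after / gradient before).

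5. Fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and the Hill slope h is free. Compare maxima and EC50 values separately with extra sum-of-squares F tests, since housing could change either.

6. Report a maximum only if 1 and 3 mM give similar LTD and the fitted plateau is well constrained. Check other readouts separately, as they may saturate at different concentrations.

7. Confirm that fibre volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent the depression, because millimolar selectivity is unestablished.

The evidence for these concentrations is limited and applies to submerged slices at 31°C, with CA3 removed and GABA-A and NMDA receptors blocked. Recheck the plateau for other ages, later measurements or repeated applications.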